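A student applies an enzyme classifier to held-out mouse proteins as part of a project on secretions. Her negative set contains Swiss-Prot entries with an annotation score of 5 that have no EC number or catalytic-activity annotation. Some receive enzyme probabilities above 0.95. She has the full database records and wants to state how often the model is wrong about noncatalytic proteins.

Question 1. Most people would first divide the flagged negatives by the total. Why is that insufficient?

Answer. The score reflects the amount of annotation, and catalysis may appear only in other fields. Any enzymes left among the negatives count as errors when correctly detected, so the ratio may overstate the model's error.

Question 2. Should she simply look up the most confident calls?

Answer. No. Confidence cannot separate wrong labels from wrong predictions, and she needs the unflagged proteins for comparison. She should grade every negative from current records with scores concealed, checking first for inhibitors, pseudoenzymes and noncatalytic subunits. Her categories are enzyme (explicit EC, reaction or catalytic Gene Ontology annotation), likely enzyme (name, family or tentative evidence), nonenzyme (recognized noncatalytic role without catalytic evidence) and uncertain.

Question 3. What should she report?

Answer. She should give each category's size, mean probability and fraction flagged, then the overall call rate beside the supported-nonenzyme rate, including and excluding uncertain proteins. Enrichment in the enzyme categories suggests mislabeling, though annotations inferred from homology can repeat the model's mistakes.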